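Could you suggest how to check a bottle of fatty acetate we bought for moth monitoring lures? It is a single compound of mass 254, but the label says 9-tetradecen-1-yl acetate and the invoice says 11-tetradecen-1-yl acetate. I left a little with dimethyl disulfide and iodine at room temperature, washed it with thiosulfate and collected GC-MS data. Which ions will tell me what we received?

Use the ordinary adduct reading. Acetates give mainly rearranged mono(methylthio) alkenes when the oxygen-bearing carbon directly adjoins the double bond. In both your candidates, the acetate is on C1, many carbons from the alkene, so that substitution does not apply.

Find the bis(methylthio) adduct at 254 + 94 = 348 and read the cleavage between its sulfur-bearing carbons. Fragments at m/z 117 and 231 identify the 9-isomer, whereas 89 and 259 identify the 11-isomer. Acetic acid loss from the heavier fragment gives supporting ions at 171 or 199, respectively. Label the bottle accordingly.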